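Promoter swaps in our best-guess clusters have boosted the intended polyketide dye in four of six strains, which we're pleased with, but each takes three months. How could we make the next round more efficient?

Four of six is a good return, so I'd keep the method and spend two or three weeks checking each cluster assignment before committing three months to it.

Compare every PKS region in the strain against the dye's chemistry. If several type II clusters match moderately, favour the one with genes for the dye's distinctive decorations, even if its core genes score lower, since core similarity reflects ancestry more than product. This doesn't hold everywhere, so run RT-qPCR on all the candidates in high and low producing conditions, sampling as colour first appears. Where the choice remains unclear and the strain takes DNA readily, use CRISPRi or a single-crossover disruption, with loss of colour as the readout.

To shorten construction, try an integrating vector expressing the cluster's own activator, which avoids screening for double crossovers. Assuming these are Streptomyces, pSET152 with ermE* or kasO* promoters is a sensible start and often gives an answer in four to six weeks. Keep swaps for clusters with no obvious activator and one main operon, and use heterologous expression when the native strain's genetics are the bottleneck. Build constructs in parallel on one backbone, then screen three or four independent clones in 24-deep-well plates by absorbance, confirming winners by LC-MS.

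Before starting, check transcription in your two unsuccessful strains. If it didn't rise across the cluster, change the promoter or its position. If it did, look for new LC-MS peaks: unrelated products suggest the wrong cluster, while dye intermediates suggest a downstream bottleneck.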